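Handout: Choosing treatment strength

A heat pulse can be used to start DNA replication simultaneously across the salivary gland nuclei of engineered flies. The customary 37°C makes entry late and ragged, whereas 35°C keeps it tight. Stronger heat probably stalls transcription, from which nuclei recover at different times.

Peptide coatings are meant to guide new crystals on damaged tooth enamel. A very concentrated mineral bath gives jumbled deposits, probably through spontaneous precipitation, while slower artificial saliva permits ordered growth. In each case a response occurs under the harsher setting, but lacks the quality that the experiment needs.

Exercise.

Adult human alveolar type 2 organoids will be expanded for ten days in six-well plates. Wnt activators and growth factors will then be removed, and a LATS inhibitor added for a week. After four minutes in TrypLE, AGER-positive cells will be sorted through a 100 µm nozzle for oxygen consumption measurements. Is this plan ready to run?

Solution. The plan uses the most forceful induction without testing whether its product remains usable. Withdrawal plus inhibitor corresponds to the hotter pulse or richer bath, and live single cells to synchrony or crystal order. Although markers will be strong, the organoids can become compact, vacuolated and difficult to dissociate unharmed. Low respiration might then be credited to cell identity when it reflects injury. Neither parallel explains this, and the cause remains unknown.

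The plan needs two changes. First, add the inhibitor to complete expansion medium, retaining CHIR99021 and growth factors, since AGER induction does not depend on their removal. Start with 10 µM TRULI for seven days. Second, allow up to thirty minutes of digestion at 37°C, pipetting and inspecting every four. Expect a mixed culture with largely transitional AGER-positive cells. The gain in viability is unquantified, so count live AGER-positive singlets from spare domes and confirm that they respond to an uncoupler.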